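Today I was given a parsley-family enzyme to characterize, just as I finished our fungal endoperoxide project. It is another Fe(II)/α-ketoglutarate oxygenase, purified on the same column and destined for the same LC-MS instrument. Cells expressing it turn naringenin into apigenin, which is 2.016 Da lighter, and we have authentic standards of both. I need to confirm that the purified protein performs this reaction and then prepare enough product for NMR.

The customary assay supplies 50–100 µM Fe(II), and its weakness is that much of this iron stays free. When the product is an endoperoxide, free iron can cut the O–O bond and produce an isomer that mass alone cannot distinguish. For such an enzyme I would begin with only the copurified metal and keep the supplement for a side-by-side comparison.

But naringenin to apigenin is a desaturation. Neither compound is a peroxide, so that rearrangement has nothing to act on. Withholding iron might merely cost me activity. I will supplement as usual and work in this order.

1. I will prepare 50 mM Tris-HCl at pH 7.5 containing 250 µM naringenin, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM freshly dissolved FeSO₄, then start the reaction with about 10 µM enzyme.
2. I will hold it at 30 °C for 2.5 hours, withdrawing samples along the way to see when conversion levels off.
3. I will set up controls lacking enzyme and lacking α-ketoglutarate, plus one with 1 mM EDTA in place of the iron. Some activity could survive EDTA if the metal is tightly bound, so I will not read that as metal independence.
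4. I will stop each sample with methanol and spin out the protein.
5. I will look for the loss of 2.016 Da and compare the retention time and fragmentation with authentic apigenin. Co-injection should give a single peak.
6. Once they match, I will scale up the same supplemented mixture, purify the product and compare its NMR spectrum with that of the standard.

There is no peroxide bridge to verify by hydrogenolysis, and I have no reason to challenge the product with iron. Agreement with the standard, together with clean controls, will settle the assignment.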